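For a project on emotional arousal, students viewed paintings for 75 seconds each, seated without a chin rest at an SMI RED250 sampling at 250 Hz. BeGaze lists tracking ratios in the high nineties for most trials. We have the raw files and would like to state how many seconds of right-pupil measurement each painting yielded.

The telling detail is that these percentages come from SMI, which counts blinks as tracked. Unrestrained heads cause dropouts, and with no apparent cap on blink length, these can be labeled blinks. Hence ratio × duration approximates measured time plus blink-labeled time, and 98% can conceal one eye losing over a third.

To isolate measured time, count raw right-eye samples having positive diameter outside blinks and divide by 250. Dividing again by 75 gives coverage. Provisionally drop trials containing blinks over five seconds. Typical overstatement is uncertain, so compare your coverage with each ratio.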